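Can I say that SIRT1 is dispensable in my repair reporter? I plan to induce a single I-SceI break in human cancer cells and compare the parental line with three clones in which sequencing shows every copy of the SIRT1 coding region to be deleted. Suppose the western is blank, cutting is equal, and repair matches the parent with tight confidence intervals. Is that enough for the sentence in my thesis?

Yes. Unchanged repair is ambiguous after a knockdown, because in human cancer cells siRNA can clear most SIRT1 from a western while leaving substantial ChIP signal at an induced break. Your clones have lost every copy of the coding region, so none of the cells makes any SIRT1 to recruit. The repair you measure necessarily happens without it, and the ordinary comparison with the parent answers your question. With those results, write that SIRT1 is dispensable for repair of this reporter break in these cells, within the sensitivity of your assay.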